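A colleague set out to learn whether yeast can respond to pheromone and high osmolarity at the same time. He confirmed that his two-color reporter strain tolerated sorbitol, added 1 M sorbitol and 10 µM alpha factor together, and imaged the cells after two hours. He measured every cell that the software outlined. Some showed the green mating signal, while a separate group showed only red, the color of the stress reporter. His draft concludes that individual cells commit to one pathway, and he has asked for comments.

The conclusion cannot stand until the red-only cells are shown to be alive. Tolerance of sorbitol alone says little about sorbitol with pheromone, which can kill about a third of cells at these doses. Dead cells stop making reporter and can give off red fluorescence, so measuring every outlined cell can create the appearance of a choice between pathways. Living cells can activate both.

He should repeat the experiment as follows.

1. Replace sorbitol with KCl, which is the most important change. Expect well under a tenth of cells to die, even though the shock is stronger. Make normal-strength synthetic complete medium containing 1.5 M KCl (1.12 g per 10 mL) and 20 µM alpha factor. Mix it with an equal volume of log-phase MATa culture to give 0.75 M and 10 µM. A final 0.5 M KCl provides a milder shock.
2. Pilot four conditions: no treatment, pheromone, osmolyte, and both. Stain with 0.01% methylene blue before treatment, at two hours and at the endpoint.
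3. Score several hundred cells in each, and calculate the dead fraction as blue cells divided by total cells. If death in KCl is well above expectation, let the single treatments guide which dose to reduce.
4. Remove dead cells from the fluorescence analysis by a criterion independent of either reporter, and state the fraction removed. Put a reporter-free strain through the same treatment to reveal spurious red signal.
5. Sample for about three hours. KCl delays mating induction and modestly lowers its maximum, so an early snapshot can mistake lateness for suppression.

He can retain sorbitol as a non-ionic control if he analyzes survivors only. It is not known whether sorbitol promotes death or KCl protects against it, and the rough figures come mainly from one strain background. He should recheck viability whenever he changes the strain, dose, salt or order of addition.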